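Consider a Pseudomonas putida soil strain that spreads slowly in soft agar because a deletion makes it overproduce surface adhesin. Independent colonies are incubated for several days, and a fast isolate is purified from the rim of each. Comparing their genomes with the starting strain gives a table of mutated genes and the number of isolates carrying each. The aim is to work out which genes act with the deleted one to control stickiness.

A clone reaches the rim by relieving its defect, spreading better generally, or both. Suppose relief comes equally readily from any of k genes. Each then appears in about 1/k of isolates. Suppose also that a general improvement arises in one gene in a fraction a. Whenever a exceeds 1/k, that gene is expected to top the table, and more mutant genomes only reinforce the wrong ranking.

Wild type has no defect to relieve but can still gain the general improvement. It follows that we should select independent wild-type colonies identically, sequence their rim isolates, subtract each parent's variants, and mark genes hit in both backgrounds as probable assay adaptations. Pooling the remaining changes by pathway then adds the k small fractions back together, revealing the convergence.

If a gene mutates in a fraction f of selected wild-type lineages, n controls all miss it with probability (1 − f)^n, so ambiguous genes need more controls.

The control matters less when wild type is barely selected. Direct evidence is sparse, and shared changes might assist rescue, so confirm candidates by rebuilding them with and without the shared allele.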